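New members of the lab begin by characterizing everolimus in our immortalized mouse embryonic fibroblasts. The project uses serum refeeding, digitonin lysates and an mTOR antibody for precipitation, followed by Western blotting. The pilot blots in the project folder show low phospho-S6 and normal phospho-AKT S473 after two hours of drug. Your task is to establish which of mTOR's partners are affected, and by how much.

Plan for Rictor to fall along with Raptor. Normal phospho-AKT makes it tempting to assume otherwise, but phosphorylation reflects kinase activity, phosphatases and feedback, while precipitation measures associations that survive extraction.

1. Prepare starved, refed vehicle and refed drug dishes. Refeeding alone can raise the mTOR-Rictor signal by roughly a third, so the starved dish helps separate a blocked rise from a loss of existing complexes.

2. Starve for twelve hours, adding 40 nM everolimus or vehicle for the last hour and throughout one hour of refeeding. Lyse in 1% digitonin. Harvesting at the five-minute AKT peak could miss slower changes in the complexes.

3. Blot the precipitates for mTOR, Raptor and Rictor, and the same lysates for phospho-S6 and phospho-AKT. This lets you compare binding and signaling within each sample.

4. Calculate relative recovery as (partner / precipitated mTOR) with drug, divided by that ratio with vehicle. Never use Rictor as the reference, because its decline would be hidden and the Raptor loss understated. This choice matters most.

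5. Run at least four matched biological replicates. A single Western can easily miss a change of a quarter or so.

6. Confirm a loss by precipitating Rictor and probing for mTOR. Keep the detection denaturing, since native detection can mistake a masked epitope for a missing partner.

7. Add a sapanisertib comparison at the lowest dose that suppresses substrate phosphorylation. This tests whether kinase inhibition alone explains the loss. Expect it to lower phospho-AKT with little effect on partner recovery.

Record lower Rictor with preserved phospho-AKT as reduced recoverable association. By itself, it does not establish a failed IP, lost mTORC2 signaling or separation inside cells, because weakened complexes may part during lysis. The mechanism is unknown, and the detailed expectations rest on one cell line and detergent. Repeat these controls whenever cells, buffer or feeding change.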